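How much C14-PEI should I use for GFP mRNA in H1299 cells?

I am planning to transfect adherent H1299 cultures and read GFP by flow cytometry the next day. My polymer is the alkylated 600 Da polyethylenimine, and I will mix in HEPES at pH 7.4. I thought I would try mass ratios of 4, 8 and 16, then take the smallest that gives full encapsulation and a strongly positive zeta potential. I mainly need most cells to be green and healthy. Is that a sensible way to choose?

That rule would select ratio 4, which is harder on these cells than ratio 8. At pH 7.4, ratio 4 captures nearly all the mRNA and has a zeta potential around +40 mV, much like a dispersed preparation. However, it consists of micron-sized aggregates. It lowers viability while giving much brighter expression, so your GFP histogram would seem to endorse the choice.

Aggregation is the likely reason for both effects, since extra polymer and acidic mixing each bring down size, toxicity and expression together.

Here is what I would do.

1. Combine 500 ng mRNA with 4 µg C14-PEI in 100 µL of 10 mM HEPES, pH 7.4. This is ratio 8.
2. Leave the mixture for 1 hour at room temperature.
3. Measure particle diameter, for example by dynamic light scattering, and repeat in your culture medium. Expect about 300 nm after complexation. If you run the other ratios alongside, size them too and hold the RNA dose constant.
4. Measure viability with medium-only, untreated and polymer-only controls. Expect above 80% at ratio 8. Use a whole-well assay, because gating on live cells in the cytometer hides the ones you lost.
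5. Record the percentage of GFP-positive cells separately from their brightness. Brightness will be roughly eightfold lower than at ratio 4, or lower still, but nearly every cell will express.

If something obliges you to stay at ratio 4, mix at pH 5.4. That also gives small particles and restores viability, but expression is weaker than with the extra polymer. The difference matters if you later move to gene editing, where acidic mixing costs nearly half and ratio 8 costs up to about a fifth.

Since you want healthy cultures in which most cells are green, use ratio 8 at pH 7.4.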